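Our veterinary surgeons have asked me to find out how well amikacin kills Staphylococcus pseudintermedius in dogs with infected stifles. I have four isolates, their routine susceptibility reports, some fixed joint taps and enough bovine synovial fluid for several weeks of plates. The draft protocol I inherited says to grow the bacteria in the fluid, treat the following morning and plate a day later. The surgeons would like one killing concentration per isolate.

I should choose the aggregate sizes I want to model and dose when the cultures reach them. Aggregates enlarge during incubation, so "the following morning" picks a size for me, and size may change the killing concentration.

For S. aureus, the guide is 5–30 µm at about 6 hours and visible clumps by about 9. Even that varies between labs, with some setups clumping within 2 hours. I have another species, so I must check it myself.

1. I'll look over each whole tap for clumps, since a small aliquot could miss them. Then I'll stain with SYTO 9 and measure each aggregate's widest span on the confocal to set my targets.

2. I'll pilot every isolate and fluid lot in the final plates at 10^5 CFU/ml, 37°C and 200 rpm, imaging at 2, 4, 6, 9 and 24 hours.

3. I'll dose one arm when most cells lie in microscopic aggregates of the target size, and another when clumps are visible, if they form. Each gets an equal volume of double-strength amikacin in synovial fluid. If the microscopic arm clumps early, I'll restart it with a shorter incubation. Poor killing cannot define readiness, because that would assume my answer.

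4. At dosing, I'll disperse parallel wells with 5 minutes of bath sonication and 30 minutes of proteinase K (100 µg/ml, 37°C), then count them. A Gram stain will confirm dispersal, and a resazurin standard curve will cross-check the counts.

5. I'll match two comparisons to each load, one in broth and one in synovial fluid dosed at inoculation.

6. After 24 hours of drug, I'll centrifuge the plates, read MICs, disperse again and plate to find the concentration killing 99.9% of the load at dosing.

The surgeons may therefore get two numbers per isolate, each labelled by size. Neither will cover biofilm on implants.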